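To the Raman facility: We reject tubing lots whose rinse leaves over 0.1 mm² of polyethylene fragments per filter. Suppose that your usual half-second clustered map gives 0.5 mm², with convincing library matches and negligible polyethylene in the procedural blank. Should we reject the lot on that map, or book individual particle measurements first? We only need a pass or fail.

Reply: Laboratory contamination would be most people's concern, but your blank answers it.

Your area does depend on each pixel being recognised, and such measurements shrink objects whose outskirts give feeble signals. In quick Raman maps, rims and whole fragments can go unassigned, lowering number and especially area. Labs see this to differing degrees, so anyone quoting a true total should check against optical outlines, confirmed by longer central spectra.

To mislead you, however, the loss would have to carry a failing lot below the limit. Yours would already be five times above it, and restoring missed polyethylene could only raise the figure. Remeasurement cannot rescue that lot.

Use the usual map and reject it, with no further booking. Record the result as a fail, with a mapped area of 0.5 mm² that is probably an underestimate.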